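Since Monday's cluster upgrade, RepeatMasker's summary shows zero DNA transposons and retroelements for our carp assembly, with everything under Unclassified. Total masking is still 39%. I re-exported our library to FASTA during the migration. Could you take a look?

My best bet is that the FASTA export dropped the classifications from your library headers. RepeatMasker reads them from the sequence name, in the form >name#Class/Superfamily, for example >fam12#DNA/hAT. Without that suffix it finds the same repeats but cannot categorise them, which fits your unchanged 39%.

I can't see your files, but running grep '>' library.fa | head should settle it. Look for a missing #, one replaced by an underscore, or a space before the classification. Then compare grep -c '>' library.fa with grep -c '#' library.fa, which should give the same count, and check that the labels haven't all become Unknown.

If the headers are wrong, restore the pre-migration FASTA if you can. Cluster snapshots often expire quickly, so ask soon. Otherwise, rebuild the headers from the source database or an old RepeatMasker .out file, where columns 10 and 11 give the name and class of every family that had a hit. If neither survives, run RepeatClassifier from RepeatModeler on the library, though you will lose any manual classifications and some calls may change.

If the headers are fine, look at column 11 of the new .out file. Proper classes there mean that only the summary is at fault, and you can regenerate it with the bundled buildSummary.pl. If it says Unspecified, check that the job's -lib path points to the file you just inspected. If it does, try the same library with your previous RepeatMasker version in a container, and send both outputs to the cluster admins if they differ.

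Test the fix on a few megabases in a fresh directory before repeating the whole assembly. You may not need a full run at all: provided the sequences are unchanged, the masked genome is still usable, and you can relabel the existing .out by family name and summarise that. For publication numbers I would rerun, because RepeatMasker uses the classes when joining fragments, so the counts can shift slightly.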